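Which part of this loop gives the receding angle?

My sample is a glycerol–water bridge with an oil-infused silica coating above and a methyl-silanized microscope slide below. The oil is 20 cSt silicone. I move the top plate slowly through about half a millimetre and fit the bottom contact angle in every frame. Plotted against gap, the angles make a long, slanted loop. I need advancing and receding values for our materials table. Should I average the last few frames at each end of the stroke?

No, those endpoints depend on your stroke and need not be advancing or receding angles. Silicone oil has probably travelled down the bridge and formed a ridge that pins it to the slide. The infused end takes nearly all the movement, leaving the bottom angle to sweep without plateaus, often over about twice the dry range. Plot both contact radii to check that the bottom barely moves, and confirm transfer with dyed oil. Report the loop as angle against gap, and obtain the table's dry values from a fresh slide.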